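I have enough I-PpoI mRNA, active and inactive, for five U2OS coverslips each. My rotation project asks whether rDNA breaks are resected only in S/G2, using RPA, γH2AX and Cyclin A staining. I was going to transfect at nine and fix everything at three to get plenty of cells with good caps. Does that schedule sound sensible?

Fix one pair each at nine, ten, eleven, one and three, and base your answer on ten and eleven. Resection is mostly confined to S/G2 for two hours, but G1 cells start around hour four, so fixing everything at three could blur the difference.

Check that both groups are comparably damaged early, threshold RPA on the inactive control, and plot each group's positive fraction among damaged cells. Report afternoon G1 signal separately as resection after prolonged exposure. Ongoing cutting might cause it, although this experiment cannot establish that.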